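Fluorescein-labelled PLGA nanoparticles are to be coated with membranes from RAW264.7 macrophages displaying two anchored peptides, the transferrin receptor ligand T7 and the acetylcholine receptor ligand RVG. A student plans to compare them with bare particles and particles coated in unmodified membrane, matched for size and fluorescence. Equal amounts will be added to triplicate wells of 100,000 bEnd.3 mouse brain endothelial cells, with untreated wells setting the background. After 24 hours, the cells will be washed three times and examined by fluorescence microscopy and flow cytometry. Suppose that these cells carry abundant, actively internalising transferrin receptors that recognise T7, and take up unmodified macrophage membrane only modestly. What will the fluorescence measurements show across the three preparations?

Let's draw three particles approaching the cell. Bare PLGA enters by nonspecific endocytosis, the unmodified membrane gives modest uptake, and the peptide-bearing membrane adds binding to an abundant receptor that keeps internalising and recycling. With size and starting fluorescence matched, that extra route should bring in more dye.

Could RVG get in the way? Both peptides are small and separately anchored on a much larger surface, so RVG would have to mask most of the T7 to cancel its advantage. Nothing here suggests such crowding. RVG might contribute uptake through acetylcholine receptors or its positive charge, but that would increase the signal from the same preparation. It limits how much we can credit to T7 without reversing the expected order.

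We should also follow the dye inside. Fluorescein has a pKa near 6.4, so exposed dye dims severalfold in late endosomes and lysosomes. To erase the difference, the targeted particles would have to be quenched more than the controls by a factor as large as their uptake advantage. All three enter acidic compartments, however, and over 24 hours we also have fresh arrivals in milder endosomes and some dye sheltered in polymer. We may underestimate uptake, but we are unlikely to lose the ranking.

So we expect the T7/RVG particles to give the brightest punctate cytoplasmic fluorescence by microscopy and the highest median intensity by flow cytometry. Bare and unmodified-membrane particles should both sit lower but above untreated background, and the facts given do not fix the order of those two. Intensity will be more informative than percentage positive, which could approach its ceiling in all groups. The result would show greater cell association from the dual-peptide coating, with optical sections confirming internalisation. To assign the gain to T7 specifically, we would add single-peptide particles or competition with free T7.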